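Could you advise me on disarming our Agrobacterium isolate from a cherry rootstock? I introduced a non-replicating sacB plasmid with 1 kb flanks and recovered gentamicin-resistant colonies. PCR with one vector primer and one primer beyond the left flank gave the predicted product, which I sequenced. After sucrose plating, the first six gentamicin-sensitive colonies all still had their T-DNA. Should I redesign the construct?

Keep your construct. A replicating donor is worth building when a strain gives no first crossover, because further screening then has nothing to find. Your sequenced junction shows that this plasmid integrated at the target. The second crossover can either restore the original locus or delete it, and six restorations could reflect chance or a modest bias.

Grow several verified integrants overnight without antibiotics, plate on sucrose, and test a few dozen gentamicin-sensitive colonies with primers outside both flanks. Sequence those that give the deletion product.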